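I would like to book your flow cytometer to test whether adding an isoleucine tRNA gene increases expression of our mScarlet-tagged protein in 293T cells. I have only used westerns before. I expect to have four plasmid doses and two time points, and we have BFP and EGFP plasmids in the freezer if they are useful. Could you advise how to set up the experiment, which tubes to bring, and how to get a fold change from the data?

Flow suits this well. I would use BFP as the transfection marker because it barely overlaps with mScarlet. Book about two hours per time point, with 405 and 561 nm lasers.

1. In 24-well plates, transfect 150 ng of mScarlet construct, 50 ng of BFP and 0, 50, 100 or 300 ng of tRNA plasmid, topped up to 500 ng with its empty backbone. Run duplicates for 24 and 48 hours, and repeat on three separate days.
2. Bring your eight samples each time, plus untransfected, BFP-only and mScarlet-only cells for gates and compensation. On the first run, also bring BFP without mScarlet at each tRNA dose. If using a far-red viability dye, add a stained, partly heat-killed control. Avoid DAPI, which overlaps with BFP.
3. Trypsinize, resuspend in 300 µL of PBS with 2% serum and 2 mM EDTA, strain and keep on ice.
4. Gate on live, single, BFP-positive cells and collect at least 10,000, keeping settings fixed and bright cells on scale. Gating on mScarlet would bias the result.
5. Subtract the BFP-only control's median mScarlet from each sample's median, then divide by the corrected zero-dose value at that time point. That is your fold change.

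Use an mScarlet/BFP ratio only if BFP brightness stays flat across doses, since the tRNA could raise both and hide your effect. Some scarce tRNAs boost even codon-optimized reporters with almost no matching codons, and the extra BFP tubes will show whether yours does. If so, report each color's fold change separately and check whether the BFP-positive percentage shifts, which could bias your gate.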